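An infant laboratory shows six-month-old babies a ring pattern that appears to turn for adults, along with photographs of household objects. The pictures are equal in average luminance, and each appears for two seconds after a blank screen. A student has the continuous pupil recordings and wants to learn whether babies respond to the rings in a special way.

**Why is scoring only the last second inadequate?**

Categories can diverge after roughly 350-500 ms, so an early constriction could be missed and its recovery misread as dilation.

**What should the student calculate?**

She should average baseline-subtracted diameter over both seconds and compare, within babies, straight-line slopes at around 400-650 ms. These timings have only modest adult support and need checking in infant pilot recordings.

**Would constriction prove that babies see motion?**

No, because physical features could cause it. She needs non-illusory rings matched for luminance, colour, contrast and spatial frequency.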